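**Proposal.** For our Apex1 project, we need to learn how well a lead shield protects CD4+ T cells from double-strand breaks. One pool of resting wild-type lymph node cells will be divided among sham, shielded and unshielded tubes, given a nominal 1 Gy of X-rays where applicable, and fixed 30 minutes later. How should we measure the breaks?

**Review.** Donor differences need not concern us, since every tube comes from one pool. The natural choice, γH2A.X, is a cellular response, and could mislead if the groups differed in their ability to produce it. Soil carbon dioxide can likewise understate decomposition after sugar is added, possibly because microbes switch fuels.

In proliferating T cells, the normal signal is high, and Apex1 deletion can lower it despite more abasic sites and apoptosis, probably through reduced incision and cycling. Reports conflict, so that comparison needs its own check.

Your cells, however, are resting and repair-proficient, and X-rays break DNA directly. These are the textbook conditions in which γH2A.X foci rise in proportion to dose. Use the standard assay: count foci in about 100 nuclei per tube, subtract the sham mean, and compare shielded with unshielded cells.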